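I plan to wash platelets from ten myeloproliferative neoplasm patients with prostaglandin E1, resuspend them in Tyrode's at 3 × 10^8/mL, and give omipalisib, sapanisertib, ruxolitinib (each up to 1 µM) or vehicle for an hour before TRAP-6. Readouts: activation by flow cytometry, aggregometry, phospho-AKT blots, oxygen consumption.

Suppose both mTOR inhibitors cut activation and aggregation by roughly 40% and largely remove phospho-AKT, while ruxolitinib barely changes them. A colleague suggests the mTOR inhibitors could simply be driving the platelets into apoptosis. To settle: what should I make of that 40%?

TRAP-6 activates PAR1, which drives calcium release and protein kinase C to start secretion and integrin activation. PI3K and AKT amplify and sustain that response, with mTORC2 phosphorylating AKT at Ser473. Omipalisib inhibits both PI3K and mTOR, and sapanisertib inhibits both mTOR complexes. Blocking this arm should therefore remove most phospho-AKT while leaving much of the platelet response intact. JAK2 is not a main route from PAR1, so little acute effect of ruxolitinib is expected.

For apoptosis to explain the 40%, a substantial share of the platelets would have to become unresponsive within the hour. Platelet survival depends mainly on BCL-XL restraining BAK and BAX. Direct BCL-XL antagonists can trigger death that quickly, but neither drug works that way. PI3K and mTOR inhibitors generally promote apoptosis over many hours, largely through changes in transcription and translation, and resting platelets have no nucleus, make little protein and have low AKT activity to begin with. An hour at 1 µM or less is therefore unlikely to kill many. Washing and incubation stress are shared with the vehicle samples.

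The planned readouts would also expose death on that scale. Mitochondrial damage should depress basal oxygen consumption before TRAP-6 is added, and flow cytometry should show a distinct unresponsive population, probably with altered scatter. A smaller rise in respiration after TRAP-6 would simply fit weaker activation.

The 40% is best read as real, partial inhibition of platelet activation and aggregation through the PI3K/mTOR/AKT pathway. Two different compounds agree, the blots show pathway inhibition, and the remaining 60% fits PAR1 signalling that does not need this amplifier. Report the effect against each patient's own vehicle sample, with the concentration responses. In these washed platelets, the pathway contributes substantially to the TRAP-6 response, while acute JAK1/2 activity contributes little.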